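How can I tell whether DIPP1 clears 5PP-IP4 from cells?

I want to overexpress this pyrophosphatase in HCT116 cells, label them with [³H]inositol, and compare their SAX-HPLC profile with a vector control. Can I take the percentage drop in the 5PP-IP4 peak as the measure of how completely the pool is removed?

That could understate the depletion. Even deleting IP6K1 and IP6K2 leaves some of this peak, so surviving counts needn't be undegraded substrate. An IP5 isomer is the likely but unconfirmed source.

Run that double knockout alongside your samples. Locate the neighboring minor IP5 peak with an I(2,3,4,5,6)P5 standard and integrate it separately, because it grows in the knockout. Subtract the lipid-normalized knockout value at the 5PP-IP4 position from both conditions, stating that you assume a constant remnant. Report the percentage loss of IP6K-dependent signal, and list the remnant as unidentified.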